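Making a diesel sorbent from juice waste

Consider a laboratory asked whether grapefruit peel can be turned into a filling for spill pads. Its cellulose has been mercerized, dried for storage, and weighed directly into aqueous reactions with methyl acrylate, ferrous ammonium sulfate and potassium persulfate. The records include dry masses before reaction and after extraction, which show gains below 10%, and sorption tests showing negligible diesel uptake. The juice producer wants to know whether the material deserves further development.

The material cannot be judged until it has been well grafted. Lightly grafted fiber may take up no diesel, whereas fiber that has nearly doubled in mass can hold a few grams per gram. Rejecting the peel now could mistake a preparation fault for a poor feedstock. Drying probably closes its pores, and the first remedy is to reopen them with water. Excluding air is unlikely to help.

Stir 0.5 g in 100 mL of water for 24 hours at room temperature. In the same water, under a condenser in a fume hood, add equimolar iron salt and persulfate at 40 °C, trying a few millimolar initially. After 10–15 minutes, slowly add distilled monomer to 0.24 mol/L and hold at 55–65 °C for two hours. Wash, Soxhlet-extract with acetone for 72 hours, and dry.

Percent grafting is 100 times the mass gained divided by the starting dry mass. Aim for roughly 90%, then measure diesel uptake again. These conditions have limited support across fibers, so verify the soak against replicate unsoaked portions.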